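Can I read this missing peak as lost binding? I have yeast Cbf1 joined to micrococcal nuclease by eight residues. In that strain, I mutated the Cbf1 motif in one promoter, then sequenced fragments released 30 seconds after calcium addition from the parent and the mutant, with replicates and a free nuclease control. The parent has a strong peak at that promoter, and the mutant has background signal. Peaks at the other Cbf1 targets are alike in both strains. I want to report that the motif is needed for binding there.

Yes, that is the right reading, and you can keep your construct.

Missing cleavage is ambiguous when an expressed fusion fails to cut anywhere. A linker as short as yours can cause that, probably because the tagged end sits too far from DNA. In that case you would rebuild with about 33 residues, including a 3×FLAG tag, before saying anything about binding.

Your fusion, however, cuts this very promoter in the parent and still cuts its other targets in the mutant. The nuclease plainly reaches DNA, and editing a promoter has not changed the protein.

Go ahead with the ordinary comparison. Map the mutant reads to a reference carrying the edit. Multiply fragment-end counts by genome size divided by mapped fragments, and subtract the equally scaled free nuclease signal. Compare a 100 bp window around the motif across replicates, showing the unchanged targets as internal controls. Your 30-second digestion suits this purpose. Report that detectable binding at this promoter depends on the motif.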